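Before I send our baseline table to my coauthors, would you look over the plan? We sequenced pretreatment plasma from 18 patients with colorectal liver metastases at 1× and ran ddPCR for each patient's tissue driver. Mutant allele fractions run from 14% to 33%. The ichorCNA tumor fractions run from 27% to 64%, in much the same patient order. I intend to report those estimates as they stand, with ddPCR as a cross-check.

Report the estimates as planned, after your routine look at the copy number fits and ploidy solutions. Extra calibration matters when ddPCR finds little or no mutation, because ichorCNA may then be sitting on a floor of several percent, or the targeted assay may have missed real tumor DNA.

Your lowest allele fraction is 14%, so every sample is far from that territory. Plot tumor fraction against twice the allele fraction, allowing for some scatter from copy number changes at the driver. This table needs no additional low-burden controls.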